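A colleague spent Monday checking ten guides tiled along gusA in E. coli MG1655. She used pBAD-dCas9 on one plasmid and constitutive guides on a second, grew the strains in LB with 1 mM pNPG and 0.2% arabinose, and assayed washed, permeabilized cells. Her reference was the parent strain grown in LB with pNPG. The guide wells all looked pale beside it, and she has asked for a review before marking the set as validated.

Inducing with 0.2% arabinose is standard, but that dose can suppress gusA on its own, probably through catabolite repression. Her reference never received it, so the pale wells cannot be credited to the guides. Adding arabinose to the reference would make the comparison fair while leaving too little signal to distinguish them.

She should repeat the work with no arabinose as the main condition. The dCas9 that escapes from an uninduced pBAD promoter can be enough for a roughly hundredfold reduction. That expectation comes from a single-plasmid BL21(DE3) system, so her two-plasmid strain needs a pilot.

I recommend growing a few early, non-template-strand guides for three hours at 37°C in selective LB with 1 mM pNPG, alongside a no-guide strain with and without pNPG. She should measure linear rates per OD600 and divide the induced control's rate by each guide's. If the control rises about 100-fold and good guides return it toward baseline, she can assay all ten. Uniformly weak repression would justify trying minute arabinose doses, provided they spare control activity.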